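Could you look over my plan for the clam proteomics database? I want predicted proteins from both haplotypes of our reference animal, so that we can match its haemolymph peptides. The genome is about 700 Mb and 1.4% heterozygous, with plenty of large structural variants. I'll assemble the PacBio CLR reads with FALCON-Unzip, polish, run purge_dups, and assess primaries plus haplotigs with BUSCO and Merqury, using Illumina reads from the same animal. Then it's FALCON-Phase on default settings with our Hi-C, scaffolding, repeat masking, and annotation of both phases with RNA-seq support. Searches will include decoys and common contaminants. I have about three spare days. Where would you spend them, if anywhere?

For peptide matching, what matters is that both alleles of each gene reach the protein file. Which phase they land in hardly matters, so long-range switch errors and scaffolding mistakes aren't worth your three days. Residual CLR indels could break reading frames, but polishing, BUSCO and Merqury already address that. Overzealous purging is also less worrying than usual, since you assess the haplotigs alongside the primaries. Decoys and contaminants deal with false matches, although they can't reveal a protein that is absent from the database.

That leaves the question of whether the sequence you assess is the sequence you annotate. Your quality checks come before FALCON-Phase, which does more than relabel contigs. It aligns haplotigs to their primaries, filters those placements, and builds two phases from the resulting blocks. Wherever no haplotig is placed, both phases receive the primary sequence. With 1.4% heterozygosity and many large structural variants, some haplotigs may align too poorly or ambiguously to be used, and those reassigned by purge_dups may also lose the naming that links them to a primary.

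You could therefore get two full-length phases, each with an excellent BUSCO score, that are identical in just the regions where the animal's haplotypes differ most. Those regions could well contain the variable immune proteins you expect in haemolymph. RNA-seq support won't restore genes missing from the assembly, and their peptides would simply go unmatched or be assigned to a relative. I can't tell how large the loss would be, but it is cheap to measure with the Illumina k-mers you will already have.

I'd spend half a day rerunning Merqury on the two final phases together and comparing the result with primaries plus haplotigs. Look for lower completeness and for heterozygous k-mers that have become absent or doubled. If the results are essentially unchanged, annotate as planned and keep the remaining time. If sequence has been lost, use those days to annotate the omitted haplotigs and add their nonredundant proteins to the search database.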